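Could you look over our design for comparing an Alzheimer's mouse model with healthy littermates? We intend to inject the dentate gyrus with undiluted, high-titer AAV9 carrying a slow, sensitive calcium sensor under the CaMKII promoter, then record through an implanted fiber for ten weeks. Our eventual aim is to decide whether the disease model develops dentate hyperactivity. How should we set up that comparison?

Use GCaMP6f in both genotypes, or 200 nL of AAV9-CaMKII-GCaMP6s diluted fiftyfold to about 2 × 10^11 vg/mL. Full-dose GCaMP6s or jGCaMP8s causes generalized seizures, in all likelihood by making granule cells more excitable, so your reporter could create the hyperactivity you hope to measure. Both alternatives nearly abolish seizures in unimplanted adults, though protection in your fiber-bearing disease model needs confirming. Check signal quality, and record video, EEG and EMG for 24–48 hours weekly during weeks 2–10 in the first animals of each genotype. Analyze any mice with seizures separately before attributing a difference to disease.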